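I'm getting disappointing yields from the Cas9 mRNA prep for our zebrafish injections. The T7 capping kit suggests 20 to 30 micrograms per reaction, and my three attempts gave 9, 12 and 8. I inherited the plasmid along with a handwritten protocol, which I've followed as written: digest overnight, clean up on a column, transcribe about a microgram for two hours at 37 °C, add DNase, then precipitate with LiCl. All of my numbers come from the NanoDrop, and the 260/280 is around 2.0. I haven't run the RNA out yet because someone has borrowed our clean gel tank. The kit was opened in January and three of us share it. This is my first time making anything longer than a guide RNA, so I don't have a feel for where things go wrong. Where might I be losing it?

My first suspect is the LiCl step, where pellets are easily lost or left partly dissolved. To find out, run the kit's control template alongside yours, and compare samples before and after precipitation on a gel or Qubit. Free nucleotides make NanoDrop readings of crude reactions meaningless.

1. If RNA disappears during cleanup, chill at minus 20 for at least 30 minutes, spin cold at top speed for 20 minutes, and wash carefully with 70% ethanol. Dry only briefly and dissolve thoroughly. An RNA column is a good fallback.

2. If only Cas9 transcribes poorly, suspect the template. Column salts and ethanol inhibit T7, so add a wash and a dry spin, or phenol extract. Digest for two to three hours and confirm one sharp linear band.

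3. If the control is poor too, the shared kit is probably tired. Fully dissolve the buffer and assemble at room temperature, since its spermidine precipitates DNA on ice. Replace the kit if that fails.

Do check your existing RNA before injecting. An ordinary tank cleaned with RNase remover and filled with fresh buffer will do. Heat samples in formamide dye and expect one band around 4.5 kb, with a smear suggesting RNase. If it's intact, you already have plenty, as each embryo needs only about 150 to 300 pg.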